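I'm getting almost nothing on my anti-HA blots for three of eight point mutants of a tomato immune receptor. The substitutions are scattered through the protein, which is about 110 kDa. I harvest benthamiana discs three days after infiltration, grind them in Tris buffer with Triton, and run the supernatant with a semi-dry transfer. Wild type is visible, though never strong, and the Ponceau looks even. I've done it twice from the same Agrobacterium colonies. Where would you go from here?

My first suspicion is that those three mutants accumulate less, and your blot is too close to its detection limit to show them. Both repeats used the same colonies, though, so I wouldn't call them unstable yet.

For the next infiltration, use two fresh colonies per missing mutant, include p19, and harvest at 24, 48 and 72 hours alongside wild type. Grind frozen discs straight into 2x SDS sample buffer with DTT, heat at 70 degrees for ten minutes, and spin. That helps separate these possibilities:

1. Low abundance is compounded by poor transfer. Ponceau mostly reports Rubisco and says little about 110 kDa. Use an 8% gel and wet transfer overnight at 30 V in the cold, with 10% methanol. Stronger wild type with faint mutant bands would fit.

2. The colonies or constructs are faulty. If fresh colonies work, you have your answer. Sequence the whole plasmids meanwhile, since a stray frameshift would eliminate a C-terminal tag.

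3. The mutants are autoactive. Dying tissue loses protein, sometimes before obvious collapse, so look for bands at 24 hours that later disappear. Leave some patches for five days to score necrosis. If they die, harvest early or, for an NLR, add a P-loop mutation to test whether signal returns.

4. The protein is lost during extraction. If direct SDS extraction rescues it, compare your Triton pellet and supernatant. Signal in the pellet means insolubility, while loss from both suggests proteolysis, so work cold with fresh protease inhibitors, 5 mM DTT and 2% PVPP.

If they stay faint, enrich on anti-HA beads from about a gram of leaf and check transcripts by RT-qPCR on DNase-treated RNA. Normal RNA with little protein supports destabilisation, in which case a lost response can't be attributed to a specific signalling defect. Keep wild type on every leaf, because leaf age alone can change expression severalfold.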